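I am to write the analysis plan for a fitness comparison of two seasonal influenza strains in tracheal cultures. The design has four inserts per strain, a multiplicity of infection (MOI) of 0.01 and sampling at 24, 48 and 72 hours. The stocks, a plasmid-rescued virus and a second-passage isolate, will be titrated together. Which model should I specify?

Before choosing, I should ask what the group label includes. Each group comes from its own kind of preparation, and a quirk of one source repeats so consistently that statistics will endorse it. I remember that one bacterial species can test oxidase positive with one maker's product and negative with another's, for no established reason. Retesting with the same product never exposes the problem.

My "strain" term would likewise contain the stock's history. Defective interfering particles could hold the isolate back, giving me a convincing P value for a false fitness deficit.

No model fixes that at one dose. Although the evidence is slight and the particles are only the probable cause, a twice-passaged isolate can look inferior at 0.01 and 0.1 and equal at 0.001. I'll ask for all three, with at least three inserts per condition from one batch. I'll prespecify 0.001 as primary and model log titers with a strain-by-dose interaction, accounting for repeated sampling. A deficit limited to higher doses will be reported as a probable stock effect.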